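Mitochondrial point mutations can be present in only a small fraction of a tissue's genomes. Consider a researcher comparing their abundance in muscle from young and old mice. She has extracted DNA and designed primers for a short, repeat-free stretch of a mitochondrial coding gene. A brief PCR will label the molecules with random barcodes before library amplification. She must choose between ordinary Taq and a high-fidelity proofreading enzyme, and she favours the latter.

Her preference is correct. Fidelity becomes an unreliable guide at short tandem repeats, where slippage can differ about twofold between apparently equivalent barcoding enzymes and the difference outlasts consensus. Those targets require direct stutter measurements.

Because her target lacks repeats, the main polymerase artefact is a wrongly inserted base, which proofreading reduces. She should use the high-fidelity enzyme in both reactions, build consensus sequences from barcodes seen at least three times, and compare the age groups by substitutions per consensus base sequenced.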